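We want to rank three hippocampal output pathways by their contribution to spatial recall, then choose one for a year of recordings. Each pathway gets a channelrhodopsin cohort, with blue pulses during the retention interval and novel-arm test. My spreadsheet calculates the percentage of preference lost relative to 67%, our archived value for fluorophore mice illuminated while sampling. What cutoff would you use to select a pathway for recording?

No cutoff will work until you replace the reference value. Illumination across retention and testing can erase preference without any opsin. An irrelevant pathway could then score 50%, and your spreadsheet would credit it with a complete loss of memory.

Before making those cohorts, compare tethered fluorophore mice in separate unlit, sampling-lit and retention-plus-test groups. Mask the implants and familiarise the animals with the flashes elsewhere, as reasonable but untested precautions. Anticipate roughly 50–55% in the last group. The effect is not widely established, and this check will show whether your setup has it.

If that group is clearly above chance, include matched controls in the screen and confirm their preference again. Calculate the fraction lost as (control mean − opsin mean)/(control mean − 50), with confidence intervals. A denominator of only a few points will make the ranking very unstable.

If controls are near chance, this maze cannot choose your pathway. Consider screening with rewarded T-maze alternation, provided its somewhat different memory demands suit your recordings.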